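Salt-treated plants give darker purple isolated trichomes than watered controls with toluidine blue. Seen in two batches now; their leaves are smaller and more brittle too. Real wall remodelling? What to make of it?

Possibly, but my first bet is that dye is getting in faster. The cuticle restricts toluidine blue entry, and trichomes from brittle leaves may crack more during isolation. Two batches show that the effect repeats, but cannot separate these explanations:

1. Damage or a leakier cuticle is likeliest, especially with a short stain. Score coded samples for breakage and look for colour spreading from fractures. Also put 0.05% dye on attached trichomes for two minutes, since greater uptake there suggests leakiness before isolation.
2. Geometry could contribute, as smaller or thicker-walled cells can look darker. Compare similar-sized trichomes from leaves formed during treatment, at fixed exposure.
3. The wall may really have more pectin or less methylesterification, both plausible under salt.

The simplest test is to release both groups with identical agitation, rinse and stain in the same buffer for 5, 30, 60 and 120 minutes. Gently stirred, unfixed Arabidopsis trichomes can need about an hour, whereas vortexed ones colour in minutes. Score whole cells, including pale ones. If controls catch up, access explains it. If the difference persists after staining levels off, across at least three independent preps, follow up with ruthenium red, then uronic acids per dry mass for amount, or LM19 and LM20 labelling of sections for esterification.

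For now, report it as increased toluidine blue staining after salt treatment.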